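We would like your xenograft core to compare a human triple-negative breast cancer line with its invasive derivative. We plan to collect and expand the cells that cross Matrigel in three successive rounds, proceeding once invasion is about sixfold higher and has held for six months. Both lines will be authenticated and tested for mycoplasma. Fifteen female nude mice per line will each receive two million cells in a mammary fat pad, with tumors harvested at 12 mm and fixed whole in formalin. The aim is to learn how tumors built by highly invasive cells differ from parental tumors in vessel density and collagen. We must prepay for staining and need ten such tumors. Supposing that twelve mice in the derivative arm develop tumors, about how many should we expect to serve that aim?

My first thought is twelve, but that counts tumors arising from the derivative, and you need tumors built by cells that are still highly invasive. Could those numbers differ?

Misidentification and mycoplasma are covered by your testing. A fleeting response to Matrigel is excluded by six months of stability. Harvesting at 12 mm matches size, although slower tumors will be older, which could affect collagen without disqualifying them.

What I cannot dismiss is selection inside the mouse. Three rounds through Matrigel enrich a population without making it clonal, and sixfold invasion is an average that could conceal a parental-like minority. Six months in culture shows that such cells do not take over on plastic. In a fat pad, many injected cells die, and the survivors compete on tolerance of hypoxia, escape from natural killer cells and recruitment of vessels. You selected for none of these. If the invasive cells engraft poorly, a minority could build the tumor, and even 1% of two million is 20,000 cells. The invasive state might also be lost in tissue.

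Would twelve takes out of fifteen reassure me? Only somewhat, because growing each tumor to a fixed size gives a minority time to catch up. Routine authentication would probably miss this, since both lines share an origin. And fixing tumors whole removes the chance to retest invasion, so similar staining in both arms could mean either that invasiveness is irrelevant or that it had disappeared.

I therefore would not count on ten. I would budget for roughly six, a low-confidence judgment, since a shared selection pressure could spare nearly all or almost none. Under the present protocol, none could be verified.

I would split each tumor at harvest, fix most of it, and regrow human cells from the remainder for an early-passage invasion assay against cells from parental tumors. I would prepay only once ten derivative tumors have passed.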